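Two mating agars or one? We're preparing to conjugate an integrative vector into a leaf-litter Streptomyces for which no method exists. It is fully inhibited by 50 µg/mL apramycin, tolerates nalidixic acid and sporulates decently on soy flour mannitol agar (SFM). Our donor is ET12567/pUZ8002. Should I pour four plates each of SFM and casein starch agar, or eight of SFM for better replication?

Natural resistance to the selection is the common fear with wild isolates, but your apramycin sensitivity disposes of it.

The weak spot is repeating a condition whose suitability is only assumed. Replicates protect against bad luck, whereas an unsuitable condition fails every time. Your grounds for trusting SFM are its spores, and sporulation isn't a proven guide to mating. Eight empty plates could persuade you, wrongly, that the isolate won't take the vector.

Pour both, with 10 mM MgCl₂. Casein starch agar can give exconjugants where SFM gives none at all, though the effect is unexplained and your isolate may rank them differently. Give half the plates of each to S17-1, as a methylating donor sometimes wins by over an order of magnitude, and add a plasmid-free donor control per medium. Watch them for ten days at minimum. Slow, shiny colonies that make no spores may be what you want, so restreak them on apramycin agar without added magnesium or calcium.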